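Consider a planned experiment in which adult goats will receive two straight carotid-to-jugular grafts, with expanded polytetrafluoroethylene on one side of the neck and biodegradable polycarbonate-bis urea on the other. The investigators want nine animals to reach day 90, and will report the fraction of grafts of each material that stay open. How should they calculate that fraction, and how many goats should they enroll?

The usual approach is to enroll nine and divide open grafts by grafts examined on day 90, which assumes that losses are rare and unrelated to the grafts. Yet in goats both materials cause narrowing near the venous junction, and some animals with two grafts develop narrowing of both jugulars and brain swelling within about four weeks, requiring euthanasia.

Let N goats be enrolled and D be lost early. For one material, let a be the number of open grafts in survivors. The usual fraction, a/(N − D), omits the lost goats and can overstate success. Account for all N grafts instead. If b were still open at early death, the day-90 fraction lies between a/N and (a + b)/N.

Next, if a fraction p is lost, about N(1 − p) goats finish. Finishing with n therefore takes N = n/(1 − p). Since laboratories get different results, p must come from your own animals, starting with the first few scheduled.

1. Set neurological humane endpoints with the veterinarian.
2. Assess narrowing and flow in both jugulars by Doppler ultrasound before surgery and every week.
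3. Inspect daily for head swelling, dullness, head pressing, unsteadiness, blindness and seizures.
4. Obtain emergency veterinary review for any such sign or for narrowing on both sides, regardless of graft flow.
5. After each early death, examine the brain, jugulars and junctions, record each graft's state, and update p.

If the problem occurs, the first thing to try is one graft per goat, with material and side randomized and the opposite jugular preserved. Nine grafts of each material then take eighteen goats before losses, and pairing is gone. Protection has not been demonstrated, so surveillance continues. Where two grafts are unavoidable, use the formula: a purely illustrative p of 0.25 gives 9/0.75 = 12 goats.

If the first animals remain well, with good drainage long after week four, retain the paired design and monitor every goat through day 90.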